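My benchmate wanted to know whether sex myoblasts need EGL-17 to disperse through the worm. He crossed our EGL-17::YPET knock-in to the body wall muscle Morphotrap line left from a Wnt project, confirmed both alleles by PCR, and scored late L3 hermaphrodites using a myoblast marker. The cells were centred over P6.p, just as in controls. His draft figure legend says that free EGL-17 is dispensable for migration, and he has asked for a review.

The legend is unsupported because genotyping does not demonstrate capture. Morphotrap can bind tagged Wnt yet collect no visible EGL-17::YPET, for unknown reasons.

He should insert a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which puts EGL-17's own receptor isoform on muscle. Before rescoring, he should confirm that ligand appears on muscles near the source only with this transgene. He should then measure depletion in correctly positioned myoblasts against stage-matched controls, because distance alters uptake. Only about half the cells should be misplaced, since this sink leaves some ligand available.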